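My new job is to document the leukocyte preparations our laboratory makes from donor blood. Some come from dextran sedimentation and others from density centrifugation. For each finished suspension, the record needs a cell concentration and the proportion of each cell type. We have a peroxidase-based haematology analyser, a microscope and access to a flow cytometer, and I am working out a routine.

Most people would run each suspension through the analyser and copy everything down. But either isolation makes neutrophils shed myeloperoxidase, and the paler ones are then scored as monocytes, sometimes without a flag.

I will keep only the total from the baso channel, which reads nuclei and is unaffected. Proportions will come from a stained cytospin, or from flow cytometry with lineage markers when monocytes need to be precise. Multiplying each fraction by the total gives me that cell type's concentration, and I will note which method supplied the fraction.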